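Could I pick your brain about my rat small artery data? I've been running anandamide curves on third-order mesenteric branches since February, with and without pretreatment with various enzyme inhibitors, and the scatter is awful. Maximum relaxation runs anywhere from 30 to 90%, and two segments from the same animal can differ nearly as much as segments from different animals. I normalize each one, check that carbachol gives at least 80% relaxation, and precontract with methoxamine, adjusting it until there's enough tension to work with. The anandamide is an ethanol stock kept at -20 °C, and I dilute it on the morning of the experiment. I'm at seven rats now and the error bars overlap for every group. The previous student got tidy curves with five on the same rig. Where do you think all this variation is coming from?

I'd suspect anandamide delivery first, with uneven precontraction close behind, since both can differ between segments from one rat.

- Anandamide sticks to plastic, disperses poorly in buffer and oxidizes, so morning dilutions lose strength unpredictably. Open a new vial, aliquot it under nitrogen or argon at -80 °C, and dilute in ethanol in glass just before each curve. Keep bath ethanol to about 0.3% or less, with a vehicle control.
- "Enough tension" may mean very different levels of activation, and strongly contracted vessels relax less. Titrate methoxamine to a fixed target, say 70 to 80% of each segment's maximum, including after inhibitors.
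- Much of this relaxation comes from TRPV1 on sensory nerves, which carbachol doesn't test. Dissect gently, avoid stripping the adventitia, and run only one curve per segment because the response desensitizes.

Before using another rat, plot maximum relaxation against precontraction, date and time of day. A trend with tone implicates precontraction, while a decline over months or hours implicates the drug. Then compare old and new anandamide in paired segments at matched tone. If both still scatter, test 1 µM capsaicin on spare segments, as uneven responses would suggest variable nerve preservation.

Ask the previous student exactly how they made their dilutions, too. They may have used a water-soluble emulsion.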